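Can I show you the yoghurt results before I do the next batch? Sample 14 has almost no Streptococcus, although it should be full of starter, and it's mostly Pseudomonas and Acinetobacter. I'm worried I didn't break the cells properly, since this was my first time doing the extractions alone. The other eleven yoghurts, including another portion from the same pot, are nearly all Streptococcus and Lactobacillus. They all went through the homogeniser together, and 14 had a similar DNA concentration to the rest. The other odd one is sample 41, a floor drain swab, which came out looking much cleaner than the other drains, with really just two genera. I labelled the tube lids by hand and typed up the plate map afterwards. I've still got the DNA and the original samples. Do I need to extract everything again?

You probably don't need to extract again. My best bet is that 14 and 41 were swapped, either on the lids or in the plate map. Pseudomonas and Acinetobacter are typical of drains, and poor lysis is unlikely when the other portion from that pot worked in the same homogeniser run.

Look first at the two genera in 41. If they are Streptococcus and Lactobacillus, with the same sequence variants as the matching yoghurt, and 14 resembles the other drains, a swap is almost certain. Then find where it happened:

- Compare the plate map and sequencing sample sheet with your bench notes and tube positions. If there is a clear typing error, correct it, record the change and rerun the analysis.
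- If the records don't settle it, run a Streptococcus thermophilus PCR on both DNA tubes, with a good yoghurt and a water control. A much stronger signal in 41 means the tubes were mixed up, while the reverse points to plate loading or later.
- If doubt remains, or 41 doesn't look like yoghurt, re-extract and resequence just those two originals with a blank, rather than relabelling on appearance alone.

Go ahead with the next batch using the same extraction method. Write the plate map beforehand, and label both lids and sides with prefixes such as Y14 and D41.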